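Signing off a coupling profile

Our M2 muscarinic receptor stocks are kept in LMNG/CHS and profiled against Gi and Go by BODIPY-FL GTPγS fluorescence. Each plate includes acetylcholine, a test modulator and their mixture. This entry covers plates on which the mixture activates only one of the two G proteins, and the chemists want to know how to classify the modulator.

Micelles alone can remove a single response while every other well looks normal.

1. Hold the classification, because repeats in LMNG/CHS would reproduce any detergent effect.
2. Transfer the same stock into 12% DMPC:CHAPSO (2.8:1) bicelles, which supply the missing bilayer.
3. Rerun every condition against ligand-free bicelle wells, since baselines can shift.
4. Record a recovered response as an environment-dependent loss, because the ligands evidently permit that coupling.
5. Enter "selective" only if the loss persists in lipid and cells, where micelles cannot explain it.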